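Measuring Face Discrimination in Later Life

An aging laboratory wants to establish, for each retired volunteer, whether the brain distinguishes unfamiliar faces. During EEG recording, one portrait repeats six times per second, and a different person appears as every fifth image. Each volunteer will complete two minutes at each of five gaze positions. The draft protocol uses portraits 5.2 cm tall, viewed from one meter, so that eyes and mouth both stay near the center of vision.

The most valuable change is to enlarge the portraits, which subtend only 3°. Such small faces evoke a much weaker identity response, possibly because a brief glance yields too little detail. Even among young adults, expect only about one in seven to reach significance at all five positions. Nor can small faces be relied on to remove the influence of gaze.

1. Set face height to at least 6.7°, where detection levels off. Height equals 2 × distance × tan(angle/2), giving about 11.7 cm here.
2. Estimate the yield. With detection rate p per condition and k conditions, p^k conservatively predicts the share passing throughout. Taking p as 0.85 for the enlarged faces gives about 44% across five positions.
3. Record with fixation on each eye, just below the nasion (the top of the nasal bridge), on the nose and on the mouth. If volunteers can manage only one, choose just below the nasion, a reasonable compromise with tentative support.
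4. Select harmonics of the 1.2 Hz identity change from the group spectrum, excluding multiples of 6 Hz. For each person and position, sum segments centered on them and pool occipitotemporal electrodes.
5. Calculate z = (target amplitude − noise mean)/noise SD. Use about 20 neighboring bins as noise, omitting the adjacent and two most extreme bins. Require z > 1.64.
6. Compare positions only if most volunteers pass everywhere. Flag any baseline-corrected amplitude exceeding the person's median by 2.5 scaled median absolute deviations, and confirm it in another recording.
7. Retest apparent weak discriminators at other positions.

A clear 6 Hz response confirms visual synchronization, but it persists even when faces are too small. These planning figures apply to young adults, so pilot the protocol with older volunteers and lengthen recordings if detection is low.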